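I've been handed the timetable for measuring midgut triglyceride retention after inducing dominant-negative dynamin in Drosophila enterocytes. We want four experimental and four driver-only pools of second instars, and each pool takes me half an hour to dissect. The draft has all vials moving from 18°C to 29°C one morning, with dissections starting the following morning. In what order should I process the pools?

Before ordering anything, I notice that the draft treats a response as though it will reach a plateau and wait for me. A stockpile depends on inflow and consumption as well as outflow, and later changes in those can empty it again.

I remember the precursor of the bacterial pigment pyomelanin, which peaks at first colour and nearly disappears as the culture darkens, probably through oxidation. Here the perishable stock is gut fat. Tomorrow's pools could all show little retention, however carefully I randomise them, and I would wrongly report no export defect.

Droplets in these guts build up within three to six hours and are strongly reduced by 24, possibly because prolonged dynamin inhibition also cuts uptake. I need a six-hour induction, and my four hours of dissection mean that the shifts must be staggered. I'll move one pool onto prewarmed food every half hour from 08:00 to 11:30, alternating genotypes, and dissect in the same order from 14:00. A few siblings from every pool will go into Nile red to confirm that the experimental guts are loaded at harvest.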